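# Counting search in pooled movement models

## Search budgets depend on the number of states

Activity budgets often come from a hidden Markov model pooled across animals, with one transit and one search state. In North Sea grey and harbour seals tracked at two-hour steps, this model puts some slow, winding movement into transit, because intermediate movement has no state of its own.

Expect a second search state to raise labelled search by about a tenth in grey seals and a sixth in harbour seals. Individual gains run from almost nothing to about 25% and 45% respectively, so no single correction works. The effect isn't established for other species, other time steps or individually fitted models.

The reassigned movement may be broad searching for prey, but this hasn't been shown. Slow travel, resting or waiting near haulouts can also resemble search. Call both search states putative foraging unless video or accelerometers confirm feeding attempts.

## Fitting focused and broad search

Fit two and three movement states side by side for each species. In these seals, three fit much better and label tracks more plausibly. A workable setup follows.

1. Interpolate to two-hour steps. Add two fixed states: non-diving, when diving occupies under 44.4% of an interval, and unknown, when location gaps exceed six hours or dive summaries are missing.
2. In momentuHMM, use gamma step lengths and zero-mean wrapped Cauchy turning angles. Keep the best of 25 random starts and use Viterbi decoding.
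3. Label the three states focused search, broad search and transit by increasing step length and directional persistence.

Compare BIC, fitted distributions and mapped tracks. Look for strongly overlapping step distributions with two states, and transit more confined to fast, directed movement with three. Neither lower BIC nor switches passing through the middle state prove a distinct behaviour, since a continuum of speeds could produce both.

## Relating search to habitat

One workable approach first drops trips under eight hours, which may reflect waiting for tidal haulouts. It then uses two logistic additive mixed models with individual random intercepts, contrasting search with transit and then focused with broad search. Combine them as P(focused) = P(search) × P(focused | search).

## Deciding which budget to report

Compare each animal's search share between models, and map relabelled intervals. If conclusions hold, the usual two states suffice. If they change and the relabelled stretches are slow and winding, use three states, reporting focused and broad search separately. If those stretches don't resemble search, or you cannot inspect them, report both budgets.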